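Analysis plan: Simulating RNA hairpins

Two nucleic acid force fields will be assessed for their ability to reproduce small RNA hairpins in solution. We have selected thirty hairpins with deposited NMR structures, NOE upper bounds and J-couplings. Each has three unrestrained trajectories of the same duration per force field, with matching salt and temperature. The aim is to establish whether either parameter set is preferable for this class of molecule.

Replicates will be pooled before NOE scoring. Loops may adopt different conformations in different runs, and the measurement averages over conformations, so separate scores would overstate the misfit. Each restraint receives R = [mean(r^−p)]^(−1/p), where r is a run's distance averaged with the same power. We will calculate both p = 3, suited to windows up to the tumbling time, and p = 6, suited to much longer ones. A hairpin's score is the mean of max(0, R − bound) across all its restraints.

Large violations concentrated on one nucleotide will prompt an assignment review. Supported corrections will apply to both force fields, and both analyses will be reported.

Replicate error bars exclude variation among hairpins. NOE, J-coupling, hydrogen-bond and RMSD deviations will therefore each receive a mixed-effects model, with force field fixed, hairpin random and replicates nested where unpooled. We will use likelihood-ratio tests, control the false discovery rate, and omit each hairpin and replicate successively. Conflicting metrics may prevent a ranking.

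This approach comes from protein simulations, so effect sizes and variation for RNA must be estimated from our own data.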